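The S94A mutation stops the gene regulator YAP binding its partner TEAD, but also loosens its association with another partner, SRF. In mammary cells, responses lost with this mutant seem to need TEAD, although depleting TEAD actually increases them.

Similarly, replacing tyrosines with phenylalanine in a bacterial kinase's tail prevents their phosphorylation, but probably also breaks a contact between subunits. The supposedly unphosphorylated protein can then behave as though phosphorylated. Both edits remove something extra.

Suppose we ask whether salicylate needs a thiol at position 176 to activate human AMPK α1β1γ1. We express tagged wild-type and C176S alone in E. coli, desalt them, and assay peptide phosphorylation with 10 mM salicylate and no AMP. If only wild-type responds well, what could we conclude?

This too credits an edit's whole effect to its target, although residues often serve several functions. The thiol corresponds to TEAD binding, and the extra loss is β1-Ser108 autophosphorylation, which stabilises the drug pocket. We could wrongly conclude that salicylate needs the thiol directly.

Bacterial wild-type carries about 60% pSer108. C176S carries none detectable, yet remains regulatable. Unlike YAP's lost contact, this can be restored.

1. Blot both untreated proteins for pSer108 and total β1.
2. Check that A-769662 plus AMP activates the mutant.
3. Treat both with CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation plateau.
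4. Confirm equal occupancy, then repeat the salicylate comparison.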